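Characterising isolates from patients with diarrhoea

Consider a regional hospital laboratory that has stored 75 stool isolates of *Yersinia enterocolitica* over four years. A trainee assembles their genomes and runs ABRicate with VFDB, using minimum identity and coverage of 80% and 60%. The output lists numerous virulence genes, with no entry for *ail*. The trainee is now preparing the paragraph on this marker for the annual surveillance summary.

First, put a *Y. enterocolitica* genome known to carry *ail*, such as a confirmed biotype 2/3 or 4 strain, through exactly the same command. If it comes back negative, the patient negatives tell you nothing.

This control matters because the screen can fail on every carrier of the species, however good the assemblies. It still finds other virulence genes, and even *Y. pseudotuberculosis ail*, so neither offers reassurance. A reference taken from another species is the probable explanation, although this is unproven and database releases may differ. Read the source organism in your installed entry.

Next, annotate the genomes, for example with Bakta. Align each candidate to a *Y. enterocolitica* reference, since OmpX and related proteins can receive similar labels. Set cutoffs that distinguish known carriers from non-carriers instead of merely lowering them. Compare the calls with sequence types, and suspect a miss wherever *ystA* or virulence plasmid genes appear without *ail*.

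For now, the summary should call carriage undetermined. After validation, give the count, methods, database version, thresholds and control outcomes. Even confirmed absence does not establish that an isolate is harmless.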